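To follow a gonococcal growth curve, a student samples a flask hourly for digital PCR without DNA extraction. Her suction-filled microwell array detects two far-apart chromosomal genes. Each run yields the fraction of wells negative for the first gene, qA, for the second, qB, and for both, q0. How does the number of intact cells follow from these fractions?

Suppose wells receive, on average, c cells and x and y free copies of the respective genes. Poisson statistics give −ln(qA) = c + x, −ln(qB) = c + y, and −ln(q0) = c + x + y. Subtraction leaves c = ln[q0/(qA × qB)].

This counts cells whose genes arrive together. PCR reagents can lyse gonococci, so even a hurried premix may convert c into x and y. She should therefore partly fill the wells with cells in culture medium, introduce PCR mix second, and add oil last. Reagent damage then occurs after confinement and leaves c unchanged.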